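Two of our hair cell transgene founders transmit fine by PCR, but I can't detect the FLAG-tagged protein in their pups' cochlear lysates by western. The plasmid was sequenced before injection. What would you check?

My first suspicion is that the western isn't sensitive enough. Hair cells are a tiny fraction of the cochlea, so even a well-expressed protein can vanish in whole lysate. I'd stain whole mounts from both lines with anti-FLAG, myosin VIIa and phalloidin, alongside nontransgenic littermates, at an age when the promoter should be active. This also reveals mosaic expression. Fix lightly, for 30 to 60 minutes in 4% paraformaldehyde, and try rabbit anti-FLAG, since mouse M2 with an anti-mouse secondary gives background in mouse tissue.

In parallel, run RT-qPCR on dissected sensory epithelium with transgene-specific primers, DNase treatment and a no-RT control, since genomic copies will otherwise mislead you. RNAscope against a transgene-specific region is a good alternative.

If RNA is absent, the likely cause is silencing at the integration site, which can easily affect two lines. Check by PCR that the whole cassette, from promoter to polyA, is present, since a short genotyping amplicon can miss truncations. Neither problem is readily fixed within a line, so screen any other founders.

If RNA is present but staining is negative, suspect detection, extraction or an unstable protein. Express the same tagged coding sequence from a CMV promoter in HEK293 cells to confirm that it is detectable and give yourself a positive control. Then pool six to ten sensory epithelia and enrich by FLAG immunoprecipitation. Membrane and cytoskeletal proteins may stay in the pellet, so blot an SDS extract of that too, and avoid boiling multipass membrane proteins. An antibody to the protein itself is useful if the tag could be cleaved, as happens when it precedes a signal peptide.

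If hair cells stain convincingly, carry on with that line and don't worry about the western. If neither line expresses, test the original construct in electroporated explants before making more mice, then consider a Rosa26 lox-stop-lox knock-in with a hair cell Cre, using 3xFLAG or HA for easier detection.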